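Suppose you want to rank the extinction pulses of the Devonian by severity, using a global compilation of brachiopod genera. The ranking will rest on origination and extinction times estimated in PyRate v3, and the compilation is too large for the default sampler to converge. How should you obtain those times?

Switch to Gibbs sampling and omit -mG, the option for Gamma variation in preservation among lineages. On some large brachiopod datasets, combining the two makes posterior values occasionally jump, even late in a run, which could upset your ranking. Without -mG, times and preservation rates almost match Metropolis-Hastings estimates.

Run ten age-randomised replicates, read each entire trace, and overlay preservation rates by bin before pooling. If they differ greatly, rerun the most dissimilar pair with new seeds and unchanged ages. Disagreement on identical ages means non-convergence. Rank the pulses from converged runs, stating that lineage differences in preservation are ignored.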